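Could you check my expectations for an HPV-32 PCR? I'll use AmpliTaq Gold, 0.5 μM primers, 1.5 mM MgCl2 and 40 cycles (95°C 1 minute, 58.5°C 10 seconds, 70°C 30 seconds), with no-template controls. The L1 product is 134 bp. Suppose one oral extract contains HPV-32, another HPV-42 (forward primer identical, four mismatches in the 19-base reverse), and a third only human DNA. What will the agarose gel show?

Exponential amplification requires both primers to anneal and extend. A matching forward primer alone makes single strands in linear amounts, far too little to see on a gel. Whether HPV-42 could pass for HPV-32 therefore depends on the reverse primer.

Four mismatches in 19 bases will typically lower its melting temperature by roughly 15°C or more. They would be best tolerated if all were bunched at the 5′ tip, an unlikely arrangement for a type-specific primer. Annealing for just 10 seconds at 58.5°C in 1.5 mM MgCl2 gives such a weak duplex little opportunity, and hot-start AmpliTaq Gold prevents extension during cool setup. Cross-amplification is therefore unlikely, even over 40 cycles.

Expect a single 134 bp band from the HPV-32 extract, and no band of that size from the HPV-42 extract, the human-only extract or the no-template controls. A 2–3% gel will place the product just above the 100 bp marker and separate it from any faint primer-dimer near 40–50 bp.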